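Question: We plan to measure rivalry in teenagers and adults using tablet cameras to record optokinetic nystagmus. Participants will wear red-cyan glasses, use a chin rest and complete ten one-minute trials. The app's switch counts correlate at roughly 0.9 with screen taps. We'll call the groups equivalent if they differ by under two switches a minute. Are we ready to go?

Best answer: People will ask about head movement, but the chin rest handles that. The weaker point is applying an absolute threshold to a scale validated only by correlation. A tally can track the truth faithfully while spanning a narrower range, if it drops some fraction of events and gains a regular dose of imaginary ones. Your app could turn a real gap of 2.5 into 1.75, and you'd wrongly declare equivalence.

Laboratory nystagmus scoring can overcount slow switchers and undercount fast ones at your level of correlation, probably by that route. With only one detector behind the finding, treat it as a suspicion for tablets, and don't assume that a faster camera would cure it by catching brief percepts.

First run tapped rivalry and replay with known reversals across a wide range of rates in both groups. Plot app rate against reference rate. Correct rates by subtracting the intercept and dividing by the slope, separately by group if errors differ. Then judge equivalence on the corrected interval, bootstrapping participants through calibration and comparison.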